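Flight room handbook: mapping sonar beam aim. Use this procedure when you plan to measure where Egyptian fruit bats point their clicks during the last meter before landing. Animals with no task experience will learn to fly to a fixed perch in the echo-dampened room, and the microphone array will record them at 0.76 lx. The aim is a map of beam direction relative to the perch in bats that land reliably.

A map made after training only at 0.76 lx would describe bats that have not mastered the landing. Although they are nocturnal and use sonar, naive animals remain below 80% success at that level even with about 100 trials behind them. Prepare them in the light.

1. Secure the perch and mark its position. Trained bats rely on its remembered location and often keep aiming there after it moves, which would distort your map. In dim light, being 15 cm off also reduces landings to roughly one trial in two.

2. Begin training at 28 lx. This is the essential step, because bats taught here go on to land reliably in near darkness. They may learn the layout by eye, or they may just get easier or longer practice. The procedure works in either case.

3. Continue until each bat lands on at least 80% of trials on two consecutive days. The second day guards against a lucky session.

4. Add approximately 90 trials at 28 lx. Transfer without this extra practice has not been shown to succeed.

5. Lower the light to 0.76 lx, check the perch against its marks, and retrain to the same criterion. Bats regain it quickly, and this keeps the adjustment period out of your data.

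6. If an individual stalls, try more lit sessions or dim the room in stages. Neither is a proven fix, so require it to pass at 0.76 lx before including it.

7. Allow recording time for misses and repeat passes. About a fifth of dim trials will end without a landing, and bats make more repeated approaches than in the light. Label each approach so that aborted passes can be separated from final ones.

8. Build the map only from sessions after requalification, since these represent the reliable landing you set out to describe.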